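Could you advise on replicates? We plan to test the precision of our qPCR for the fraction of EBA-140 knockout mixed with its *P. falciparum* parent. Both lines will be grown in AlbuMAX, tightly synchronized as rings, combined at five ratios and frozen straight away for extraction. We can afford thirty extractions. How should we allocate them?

The obvious worry is that schizonts, with their many genomes, would distort the ratios, but your synchronized rings take care of that.

I did pause at a mutant and its parent being mixed in just one medium. Relative growth can change with the surroundings, and for reasons unknown, this knockout's cost can be barely detectable in AlbuMAX yet roughly ninefold larger in human serum. For a fitness measurement, I would divide your replicates between both media, with the lines adapted to each beforehand.

However, a growth disadvantage can shift a ratio only if the lines multiply after mixing. Yours go directly into the freezer, so there is no competition for the supplement to influence.

Stay with AlbuMAX and prepare six independent mixtures at each ratio. Extract them separately, run them beside known DNA mixtures, and report the spread at each ratio.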